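A hasty observer scores an empty-looking culture well as a failure. Yet a single mammary cell can produce a clone too small to notice, whose cells still form colonies when replated. Counting only visible growth makes populations with small clones seem poor in progenitors.

Drug mappers risk something similar when they accept a binding site only if excess drug blocks its labeling by a light-activated mimic. Real sites for weak, greasy drugs can fail, possibly because the mimic binds more tightly. In both fields, a test suited to conspicuous cases erases a class of real ones.

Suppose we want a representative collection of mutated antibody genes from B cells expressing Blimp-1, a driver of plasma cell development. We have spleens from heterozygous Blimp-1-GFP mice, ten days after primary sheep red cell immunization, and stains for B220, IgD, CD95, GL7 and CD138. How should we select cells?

Convention demands GL7, a marker of the germinal centers where antibody genes mutate. Like visible growth or blocked labeling, it is something true cases can lack. Cells apparently lose it as Blimp-1 rises, so the collection would overrepresent early stages.

Here a second signal helps to separate the rejects. Among B220-positive, IgD-low, CD95-positive cells with little or no GL7, keep the GFP-bright ones, which are mutated. Discard the dim ones, which limited evidence indicates are mostly unmutated. Also keep GL7-positive cells at either brightness, exclude conventional B220-intermediate plasma cells, and check the boundaries by sequencing a few cells on both sides.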